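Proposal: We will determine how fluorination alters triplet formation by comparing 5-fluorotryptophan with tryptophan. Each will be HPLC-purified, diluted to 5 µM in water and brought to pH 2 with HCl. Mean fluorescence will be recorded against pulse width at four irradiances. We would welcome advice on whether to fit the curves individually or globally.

Review: Fluorescent impurities would be the customary concern, but the purification deals with them.

Both analyses assume that only one process changes brightness within the fitted interval. Where light also displaces a chemical equilibrium at a comparable rate, the fit absorbs that displacement into its rate constants.

Unbuffered acidic tryptophan brightens over 0.5–10 µs, probably through light-driven deprotonation, so its triplet is underestimated. The analogue retains the carboxyl group, and I suspect it does likewise, though perhaps to a different extent. Unequal masking could then pass for an effect of fluorine.

Please prepare both in 40 mM HEPES, titrated with HCl before making up to volume. Despite the low pH, this makes tryptophan's rise negligible, apparently by accelerating proton exchange. The analogue needs its own evidence, so run a 0–40 mM series for each compound at maximum irradiance. If any rise vanishes and the shapes stop changing, fit each compound's buffered curves globally, using its own lifetime at pH 2.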